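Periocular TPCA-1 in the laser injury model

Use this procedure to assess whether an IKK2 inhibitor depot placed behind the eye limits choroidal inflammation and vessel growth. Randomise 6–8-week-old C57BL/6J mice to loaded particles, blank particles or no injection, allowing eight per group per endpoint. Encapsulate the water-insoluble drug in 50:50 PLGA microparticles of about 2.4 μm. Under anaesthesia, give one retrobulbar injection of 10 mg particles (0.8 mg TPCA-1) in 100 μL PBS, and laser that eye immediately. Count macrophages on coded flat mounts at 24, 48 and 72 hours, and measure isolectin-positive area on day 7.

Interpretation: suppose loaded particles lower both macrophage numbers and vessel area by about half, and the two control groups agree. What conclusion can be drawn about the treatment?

I start with what accompanies the drug. PLGA releases acid as it degrades, particles of 2.4 μm are readily phagocytosed, and residual solvent or emulsifier could irritate the orbit. The PBS volume could briefly displace the eye, while anaesthesia can cloud the lens and weaken burns. But all groups are anaesthetised for lasering, and blanks share the carrier and injection. Since they match uninjected eyes, I can't get a halving from those effects.

Could phagocytosis concentrate TPCA-1 in macrophages and impair their survival? It could, but that would still be a drug effect, and it only limits whether I attribute the lower counts specifically to reduced recruitment.

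Then I consider isolectin, which binds activated macrophages and microglia as well as endothelium. Fewer macrophages might therefore shrink the stained area. To explain the whole result by halving, though, they would have to supply nearly all of that area. By day 7 the early infiltrate has subsided and the lesion is a vascular network, with many remaining macrophages overlapping it, so I expect a modest contribution.

I would conclude that the TPCA-1 depot, given at injury, reduces early macrophage accumulation and day 7 neovascularisation by about half. That fits IKK2 inhibition, without proving that the first reduction causes the second.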